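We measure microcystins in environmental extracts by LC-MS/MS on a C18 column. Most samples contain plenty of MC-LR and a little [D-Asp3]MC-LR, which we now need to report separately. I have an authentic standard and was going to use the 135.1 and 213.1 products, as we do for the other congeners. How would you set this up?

Use 981.5 → 539.3 for quantitation and 375.2 for confirmation, since together they locate the missing methyl. Isomers lacking an Adda backbone methyl can accompany MC-LR, coelute with your analyte and give both 135.1 and 213.1. Your result could therefore read high despite acceptable retention and ion ratios. Record 553.3, 361.2 and 585.3 as well, because peaks coinciding with the analyte reveal those isomers. Their usual levels are uncertain, so inspect real extracts. Finally, make sure [Dha7]MC-LR, which also gives 539.3 and runs with MC-LR, is separated from your peak.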